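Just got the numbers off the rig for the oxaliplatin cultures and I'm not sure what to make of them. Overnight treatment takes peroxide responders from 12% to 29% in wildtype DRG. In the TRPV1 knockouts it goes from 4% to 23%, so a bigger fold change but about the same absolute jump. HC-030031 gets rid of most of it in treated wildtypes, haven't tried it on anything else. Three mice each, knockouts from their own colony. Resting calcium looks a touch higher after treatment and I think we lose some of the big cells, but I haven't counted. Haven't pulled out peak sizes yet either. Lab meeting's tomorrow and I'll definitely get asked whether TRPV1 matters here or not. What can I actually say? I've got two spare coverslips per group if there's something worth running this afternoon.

You can say that oxaliplatin increases peroxide responsiveness without needing TRPV1, and that the treated wildtype response looks largely TRPA1-mediated. The gains are similar, 17 and 19 points, and the bigger fold change reflects the lower baseline. That baseline could mean TRPV1 supports normal TRPA1 sensitivity, a dependence that sensitization can partly bypass. But this varies between agonists and labs, and separate colonies and three mice leave it open, along with any modest contribution to sensitization.

This afternoon, run peroxide with and without HC-030031 in each group, treated knockouts first, finishing with KCl. That gives a preliminary check on whether their gain is also TRPA1.

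Before tomorrow, plot each mouse and extract peak sizes, resting calcium and cell diameters. Similar counts can hide smaller knockout responses. Losing large, mostly unresponsive neurons inflates percentages, so compare small cells only. Propose littermates and acute TRPV1 blockade as the follow-up. If deletion lowers the untreated response but effective blockade doesn't, that favors a supporting role.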